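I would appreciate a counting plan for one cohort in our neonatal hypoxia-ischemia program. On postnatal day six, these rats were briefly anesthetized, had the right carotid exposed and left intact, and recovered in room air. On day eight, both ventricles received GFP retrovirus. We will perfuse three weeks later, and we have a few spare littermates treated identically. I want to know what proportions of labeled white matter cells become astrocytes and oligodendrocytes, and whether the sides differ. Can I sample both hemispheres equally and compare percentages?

Labeled cells in these brains are the descendants of accessible cells that were dividing when the virus arrived. When carotid occlusion and hypoxia come shortly before injection, many of those progenitors die. That hemisphere then tends to yield fewer labeled cells, and its percentages refer to a smaller total. Your pups kept an open artery and breathed room air, so there was no such insult to deplete either side. Equal sampling and an ordinary comparison of percentages are appropriate.

1. Check the injections in the spare littermates at about 48 hours. You should see GFP cells in both subventricular zones. Decide now what counts as a missed injection, and apply that rule to every animal.

2. Perfuse the main cohort at three weeks as planned, which gives the cells time to express mature markers.

3. Take evenly spaced sections from a random starting point, using the same levels and white matter boundaries on both sides. Stain one series first to learn how many sections supply enough cells, then use that number throughout.

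4. Stain for GFP together with GFAP for astrocytes and GST-pi for oligodendrocytes. Code the images so that the scorer does not know the side. Record weakly stained and double-negative cells separately, as they may still be maturing.

5. Divide the number in each class by all labeled cells scored in that hemisphere. Keep the underlying counts in your table so that readers can judge precision. Totals will vary somewhat between injections, but there is no reason to expect a consistent direction.

6. Calculate the right-minus-left difference in each proportion for every pup, and report the mean with a confidence interval. The animal is the unit of replication.

You can read the resulting percentages directly as the fate distribution of the labeled cells. Neither hemisphere needs extra tissue.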